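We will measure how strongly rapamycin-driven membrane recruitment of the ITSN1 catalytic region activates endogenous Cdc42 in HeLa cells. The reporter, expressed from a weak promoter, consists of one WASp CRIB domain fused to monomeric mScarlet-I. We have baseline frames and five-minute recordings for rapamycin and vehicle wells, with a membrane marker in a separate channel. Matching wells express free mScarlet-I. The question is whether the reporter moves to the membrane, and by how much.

Use the prestimulation frames as the baseline and calculate cytosolic depletion in the ordinary way. That baseline becomes suspect when two WASp CRIB domains are joined directly, because such a sensor can occupy the plasma membrane at rest even with a weak promoter. This reporter has one domain on a monomeric tag, so it has no added avidity, and the recordings can be analyzed as they stand.

1. Select cells with low but measurable reporter expression, applying the same limits to every well. Excess unbound reporter would conceal the fraction that moves.

2. Draw a cytosolic region in each cell, away from the nucleus and edge. Subtract the intensity of a cell-free area from every frame.

3. Average the baseline frames to obtain the before value. Average a fixed window at the end of the recording to obtain the after value.

4. Calculate percentage depletion for each cell as 100 × (1 − after/before). Process the vehicle and free mScarlet-I wells identically, so that bleaching or drift is not credited to Cdc42.

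5. Locate the cell edge with the membrane marker and confirm that the reporter's membrane-to-cytosol ratio increases. Exclude cells in which a change of shape or focus accounts for the signal.

6. Summarize the cells within each independent experiment, then report the difference between rapamycin and vehicle with its uncertainty.

A single WASp CRIB domain should lose roughly 15% of its cytosolic signal under this kind of activation, so a cytosol that stays bright is compatible with a real response. Depletion beyond the controls, accompanied by membrane enrichment in cells of stable shape, will be read as activation of endogenous Cdc42.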